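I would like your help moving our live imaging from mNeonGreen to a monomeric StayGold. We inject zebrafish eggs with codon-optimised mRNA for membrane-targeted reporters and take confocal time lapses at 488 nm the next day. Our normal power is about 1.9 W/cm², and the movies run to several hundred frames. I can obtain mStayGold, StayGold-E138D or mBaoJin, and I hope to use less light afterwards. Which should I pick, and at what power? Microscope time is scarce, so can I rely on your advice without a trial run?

What stands out is your hope of using less light, because none of these proteins is brighter than mNeonGreen in your preparation. mStayGold is about equal, E138D is about half as bright, and mBaoJin is also dimmer. Reducing the power will cost signal with any of them.

Your stage, targeting and wavelength are the ones for which this is known. You can therefore rely on that ranking, on slower bleaching at equal power, and on mStayGold at unchanged power as your choice, without a trial. Doubling to 3.9 W/cm² is also a working way to get comparable E138D images. Those figures mean power after the objective divided by scanned area.

Other points need your own eyes. At 3.9 W/cm², E138D should outlast mNeonGreen and retain roughly half its signal or more over 800 consecutive frames, but the bleaching figures are thinly replicated. That power is not proven harmless, and StayGold does bleach at high settings such as 8.1 W/cm². Any power calculated for mBaoJin is only a first try.

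Before fixing the settings, fit this check into the start of your first session.

1. Use the same targeting tag and codon optimisation for the candidate and mNeonGreen.
2. At the one-cell stage, deliver 40 pg of either green mRNA with 40 pg of membrane mScarlet3 mRNA. This controls for injection volume, though not for green protein yield.
3. Acquire both groups identically and subtract the laser-off background from each channel.
4. Calculate mean green over mean red, average per embryo, and express the candidate relative to mNeonGreen.
5. If it is lower, try 1.9 W/cm² divided by that fraction, confirm the signal, and watch embryo health.
6. Judge bleaching with starting signals matched, since equal power favours dim labels.

Order mStayGold and plan your movies at 1.9 W/cm².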